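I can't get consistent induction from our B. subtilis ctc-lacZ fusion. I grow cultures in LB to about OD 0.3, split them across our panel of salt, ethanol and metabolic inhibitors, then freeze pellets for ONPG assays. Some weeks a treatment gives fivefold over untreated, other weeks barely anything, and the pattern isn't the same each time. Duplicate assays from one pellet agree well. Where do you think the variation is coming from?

My best bet is the timing and state of the cultures at harvest. Your duplicates largely clear the ONPG step, and sigB induction is often transient, so small shifts affect each treatment differently.

1. Harvest time may drift across the panel. Activity often peaks around 20 to 30 minutes after salt or ethanol, while inhibitors have their own kinetics. Stagger additions, stop each sample on ice with 100 µg/ml chloramphenicol, and spin promptly.
2. The untreated control may already be induced. Stationary-phase carryover, cooling or poor aeration can all raise it. Keep cultures exponential for at least five doublings, split into prewarmed flasks at no more than a tenth of their volume, and use one LB batch.
3. Effective doses may vary. Ethanol evaporates, stocks age, and too much inhibitor blocks LacZ synthesis itself. Use single-use aliquots and record growth after treatment.

First, replot your old results as Miller units. High untreated values in poor weeks implicate the baseline, while steady controls point to timing or dose.

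Then run untreated, 4% ethanol and one inhibitor in three independent cultures, sampling at 0, 10, 20, 30 and 60 minutes. That suits a fast inhibitor such as CCCP, but mycophenolic acid acts indirectly and can take hours, so if you use it, add hourly samples and dilute the cultures to keep them out of stationary phase. Shifting peaks indicate timing, whereas different heights suggest dose or culture state. If it remains erratic, restreak from the freezer and use a defined medium, keeping ethanol as a standard in every run.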